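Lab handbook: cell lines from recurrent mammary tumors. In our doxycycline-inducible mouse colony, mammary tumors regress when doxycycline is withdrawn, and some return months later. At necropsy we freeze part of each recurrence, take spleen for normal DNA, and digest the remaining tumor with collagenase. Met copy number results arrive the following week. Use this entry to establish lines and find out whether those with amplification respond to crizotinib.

Most people would first try ordinary mammary medium, expecting amplified Met to signal unaided. However, the cells may still need hepatocyte growth factor (HGF).

1. Prepare doxycycline-free DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin, so the transgene stays off.
2. **Split the digest and give one portion 250 ng/mL HGF immediately and at every feed.** The other supplements may not replace stromal ligand.
3. Compare tumor and early-passage Met by qPCR, normalized to a reference gene and spleen, because non-amplified cells could take over.
4. Bank cells, then lower HGF while preserving growth and amplification, since the starting dose is not optimized.
5. Test vehicle, HGF, 500 nM crizotinib and the combination for three days. Include a non-amplified line to judge specificity.
6. Compare log2(final count/starting count) at equal HGF. Stalled controls hide inhibition and cannot establish resistance.
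7. Check that HGF raises growth and phospho-Met, and that crizotinib reverses both. Evidence for this requirement is narrow, and other groups' experience varies.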